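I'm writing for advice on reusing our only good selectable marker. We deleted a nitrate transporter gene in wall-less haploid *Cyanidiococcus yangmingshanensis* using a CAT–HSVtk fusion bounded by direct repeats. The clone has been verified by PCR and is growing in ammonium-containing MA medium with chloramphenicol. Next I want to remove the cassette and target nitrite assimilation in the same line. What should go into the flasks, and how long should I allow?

Most people would reach for ganciclovir, the usual partner for HSVtk and an effective one in *Galdieria*. In your species it inhibits marked cells so little that they would overrun the few that have excised the cassette. Use floxuridine, which is 5-fluoro-2′-deoxyuridine (5-FdU). The kinase turns it into a lethal inhibitor of thymidylate synthase.

On day 0, transfer your clone to MA containing 10 µg/mL 5-FdU and no chloramphenicol. Treat wild type identically, and keep a drug-free flask of each. The conditions have been worked out in just one background, so add half and double doses on your first attempt.

On day 7, select the dose that has killed the bulk of your clone while leaving wild type alive. Put that flask back in the incubator, however hopeless it looks.

Around day 21, expect regrowth and begin isolating clones. Before the next transformation, require an excision-sized flanking PCR product, no cassette-specific product, and renewed chloramphenicol sensitivity. Together, these distinguish true marker loss from a mutation in HSVtk.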